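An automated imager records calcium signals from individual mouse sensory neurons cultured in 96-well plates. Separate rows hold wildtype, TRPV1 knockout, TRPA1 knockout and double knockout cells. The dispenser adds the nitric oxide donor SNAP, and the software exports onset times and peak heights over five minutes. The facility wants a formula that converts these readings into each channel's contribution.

Add wildtype wells that receive 1 µM BCTC three minutes before SNAP, because genotype alone leaves two effects entangled.

Consider slow responses, beginning after about a minute. Let b be the double knockout background, a the fraction responding through TRPA1, and v the additional fraction needing TRPV1 activity during the recording. Approximately:

Wildtype gives W = b + a + v.

Effective blockade gives B = b + a.

TRPV1 deletion gives K = b + sa, where s is the share of TRPA1 responses retained.

Thus W − K = v + (1 − s)a, which measures TRPV1's direct role only when s = 1. Instead, calculate v = W − B and s = (K − b)/(B − b).

With SNAP, s can approach zero even while mustard oil works. If it does, sensitize wells for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. A rise in K without a rise in b supports weakened TRPA1.

The evidence is narrow and results differ between laboratories. Lidocaine and hemin, though weak agonists, keep many responders after deletion. Run a pilot plate for your agonist, comparing peak heights as well as fractions.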